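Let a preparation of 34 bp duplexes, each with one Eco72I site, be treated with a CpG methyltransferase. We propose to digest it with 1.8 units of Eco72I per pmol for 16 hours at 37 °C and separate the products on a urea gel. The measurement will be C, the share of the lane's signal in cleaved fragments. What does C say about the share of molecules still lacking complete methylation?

Divide the molecules into fractions N, H and F, methylated on zero, one and two strands of the central CpG. In this digest, all of N is cleaved and almost none of F. Class H is partly cleaved, whichever strand bears the methyl group. Call its cleaved proportion h. Adding the contributions gives

C ≈ N + hH.

The quantity wanted is U = N + H. Equating it with C misses (1 − h)H, the hemimethylated material remaining at full length.

Since h is below one, C ≤ U. Also, C/h ≈ N/h + H, which is at least U. Hence

C ≤ U ≤ C/h.

Nothing here depends on the mechanism of partial cleavage, which remains unresolved. It does depend on h, which is only loosely one half and must be measured. Digest matching unmethylated, top-methylated, bottom-methylated and doubly methylated duplexes beside the preparation, and run them on the same denaturing gel. The first must be completely cut, the middle two supply h, and the last confirms resistance. Accept the preparation only when C/h is within the permitted fraction of incomplete molecules.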